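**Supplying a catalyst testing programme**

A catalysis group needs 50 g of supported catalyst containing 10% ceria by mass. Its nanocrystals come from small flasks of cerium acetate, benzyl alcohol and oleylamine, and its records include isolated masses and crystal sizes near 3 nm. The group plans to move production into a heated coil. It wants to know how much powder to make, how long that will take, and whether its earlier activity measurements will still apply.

Any production schedule assumes that the coil stays open, and a coil fed only this mixture will clog. The remedy is a second stream of water that is allowed to boil. The reaction continues in liquid organic droplets while steam, it is thought, sweeps them forward. Fitting a back-pressure regulator to suppress the boiling may therefore defeat the purpose.

Dissolve dried cerium acetate to about 0.05 M in seven volumes of benzyl alcohol and three of oleylamine. Using a peristaltic pump, combine 2 mL/min of this solution with 1.5 mL/min of water at a room-temperature tee. Lead the stream through three 3 m sections of 1 mm bore fluoropolymer tubing, the first at 120 °C, the second at 180 °C and the third for cooling. Fasten the open end inside a vented vessel, shielded in a fume hood. An emulsion collects above a layer containing yellow particles, which are washed with ethanol and cyclohexane.

The flask's holding times need not be matched. Dividing section volume, πr²L, by total flow gives about 40 seconds, but this does not hold once steam forms. Measure passage with a tracer and let yield guide changes in length.

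The catalyst requires 5 g of oxide. Since roughly 20% of the powder is water, ligand and carbonate, about 6.3 g must be collected. At around 16 mg/min, that takes six to seven hours. Determine the actual oxide fraction thermogravimetrically, and check the corrected output against the ceiling of 0.05 mmol/mL × 2 mL/min × 172 mg/mmol, or 17.2 mg/min. Little is known about prolonged fouling or pressure swings, so weigh timed fractions before trusting this schedule.

Finally, examine flow and flask samples by electron microscopy and diffraction line broadening. The flow product should consist of uniform, unagglomerated fluorite single crystals of familiar shape, but nearer 6 nm. Larger crystals expose less surface per gram, so activity must be measured again.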